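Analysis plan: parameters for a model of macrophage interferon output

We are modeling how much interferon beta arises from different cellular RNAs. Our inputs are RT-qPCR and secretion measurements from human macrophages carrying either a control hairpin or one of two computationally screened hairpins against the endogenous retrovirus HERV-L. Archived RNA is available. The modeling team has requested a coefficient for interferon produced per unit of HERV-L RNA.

Knockdown measurements arise after cells have adjusted, when reduced interferon or NF-κB signaling may have quieted unrelated retroviral families. Although that mechanism is unconfirmed, dividing interferon loss by HERV-L loss could inflate the coefficient. We will therefore first assay about five other expressed families, including ones without hairpin matches, using primers that exclude HERV-L. For each hairpin, we will calculate 2^(−ΔΔCt) against reference genes and control cells. Unless confidence intervals exclude meaningful decreases, we will fit a combined retroviral term. Any HERV-L coefficient will be labeled specific only among tested families.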